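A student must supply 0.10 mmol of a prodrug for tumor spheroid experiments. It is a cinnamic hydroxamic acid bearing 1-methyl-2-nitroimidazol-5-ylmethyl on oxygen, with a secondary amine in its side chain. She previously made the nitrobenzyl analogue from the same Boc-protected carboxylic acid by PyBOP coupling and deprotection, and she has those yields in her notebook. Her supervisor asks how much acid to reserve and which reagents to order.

**1. Most people would first scale the order from the nitrobenzyl yields. Why would that mislead her?**

It assumes that the same coupling will work. The required nitroimidazolylmethyl hydroxylamine is unstable, and even fresh material cannot be counted on. She should budget for preparing the protected hydroxamic acid and then O-alkylating it.

**2. Which operations must her order cover?**

She needs carbonyldiimidazole activation (1.5 equivalents, dry THF, one hour), followed by hydroxylamine hydrochloride (2 equivalents, 18 hours). The isolated product is deprotonated with NaH (1.0–1.1 equivalents, dry DMF, −5 °C, 20 minutes), then stirred with the chloromethyl nitroimidazole (1.0–1.1 equivalents, 18 hours, warming to room temperature). TFA and triisopropylsilane in dichloromethane remove Boc before HPLC purification. The chloride is a potent alkylator, and the runaway hazard of NaH/DMF requires small, unheated batches.

**3. How much acid should she reserve?**

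Allowing 50–65%, 70–85% and 50–60% for the three stages gives roughly 20–30% overall. She therefore needs about 0.5 mmol, plus extra for a pilot, because these yields may not transfer to her scaffold.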